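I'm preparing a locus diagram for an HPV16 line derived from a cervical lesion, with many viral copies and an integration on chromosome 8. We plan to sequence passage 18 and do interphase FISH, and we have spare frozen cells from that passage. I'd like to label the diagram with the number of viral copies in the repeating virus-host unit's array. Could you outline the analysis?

A diagram drawn straight from read depth could pack your array with copies that belong to a separate arrangement. Virus-only tandem arrays occur alongside alternating arrays in W12 subclones. Finding one major breakpoint pair, one dominant focus and equal viral and flanking amplification would not rule that out.

Thaw passage 18 for two assays. For fiber-FISH, combine 200 ng of 8 kb viral probe with 620 ng of 25 kb chromosome 8 flanking probe in 20 µL. Counterstain, then classify every viral track as spaced or continuous, whether or not it has flanking signal. Long continuous tracks reveal virus-only arrays, but neither their location nor their share.

The label depends mainly on the Southern blot. Use a full-length viral probe, a diluted viral standard, a non-cutter digest to detect episomes and a separate single-cutter digest with junction bands distinct from genome length. Genome-length signal represents head-to-tail or episomal copies.

If the junction bands carry almost all the signal, put nearly all copies in your array. Otherwise, scale the total by their share, mark it as approximate, and draw the remainder separately as unlocated.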